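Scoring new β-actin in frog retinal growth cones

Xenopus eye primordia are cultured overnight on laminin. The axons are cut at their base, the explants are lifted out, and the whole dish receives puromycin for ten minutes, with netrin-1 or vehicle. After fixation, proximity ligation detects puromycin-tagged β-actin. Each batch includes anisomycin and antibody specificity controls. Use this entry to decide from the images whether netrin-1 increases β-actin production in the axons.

1. **Accept whole-dish labelling.** Attached cell bodies can contribute axonal signal within minutes, which calls for one-sided labelling and crossover controls. These explants were removed before the pulse, so that source is absent.
2. **Count puncta per growth cone area.** This keeps differences in size from resembling differences in synthesis.
3. **Check the anisomycin and antibody controls.** They establish background and specificity.
4. **Compare netrin-1 with vehicle across independent batches.** A reproducible increase above background supports increased axonal synthesis, because the axons were already isolated when labelled.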